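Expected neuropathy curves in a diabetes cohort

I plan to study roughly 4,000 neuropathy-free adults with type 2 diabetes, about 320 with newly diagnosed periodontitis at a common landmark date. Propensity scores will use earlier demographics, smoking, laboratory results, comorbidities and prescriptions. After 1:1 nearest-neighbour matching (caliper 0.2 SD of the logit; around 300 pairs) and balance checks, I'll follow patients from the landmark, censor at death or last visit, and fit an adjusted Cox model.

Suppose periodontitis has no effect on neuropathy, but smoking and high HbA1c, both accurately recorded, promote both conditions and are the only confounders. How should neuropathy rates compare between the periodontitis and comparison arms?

Smoking and high HbA1c will be more common among patients with periodontitis, so the unmatched cohort should show excess neuropathy in that group. Both confounders are accurately recorded before the landmark and enter the propensity score. With roughly eleven candidate controls per exposed patient, good balance should be achievable, and the adjusted Cox model can absorb small remaining differences. The common landmark also avoids immortal time.

Discarding over 90% of controls might seem capable of creating an association. However, selection uses only baseline information, so bias would require the retained controls to differ systematically from their partners in neuropathy risk. Once the only confounders are balanced, no such difference is expected. The cost is precision: with 300 exposed patients, using every control would narrow the standard error by only about a quarter.

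The matched arms should therefore have similar neuropathy rates, with broadly overlapping curves and a hazard ratio near 1. If about 150 events occur, chance alone could give estimates of roughly 0.7 to 1.4. Both arms will probably have higher rates than the discarded controls, because both are enriched for smoking and poor glycaemic control.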